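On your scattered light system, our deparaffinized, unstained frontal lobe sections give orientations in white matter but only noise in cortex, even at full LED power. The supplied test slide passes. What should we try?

Most likely dewaxing has left the cortex scattering too weakly, since your white matter and test slide show the system works. Try these in order:

1. Scan an adjacent section still in paraffin, at a much shorter exposure. Wax probably adds refractive index contrast around fine cortical fibers.
2. For sections already dewaxed, routine staining can partly restore the signal. Resin suppresses scattering, so also compare a spare coverslipped in water, then air dried.
3. Expose for cortex, letting white matter saturate in a separate scan. Block room light, average 8 to 16 frames, and apply dark and flat-field corrections.
4. Bin 4 × 4 before calculating orientations, and look for radial fibers in the deep layers first.
5. Cut thicker sections, around 15 to 20 µm, or try a silver fiber stain.

Scan one field twice to guide you. Changing angles call for more light or averaging, while repeatable speckle calls for binning or different preparation.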